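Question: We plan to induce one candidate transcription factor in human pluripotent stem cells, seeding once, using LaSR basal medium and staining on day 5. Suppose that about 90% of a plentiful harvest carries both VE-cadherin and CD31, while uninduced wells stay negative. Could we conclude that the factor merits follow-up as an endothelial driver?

Best answer: You would be judging a candidate from a single set of conditions, which can mislead when those conditions hold it back. In these screens, leaving cells unpassaged can make SOX17 look nearly inactive, and LaSR basal can hold ETV2 to about a third of its conversion in plain DMEM/F12. Nobody knows quite why, but a good factor can be rejected as a result.

That mistake requires a low score, or a ranking against factors whose scores might be depressed. You would have neither. A lone candidate reaching 90% has shown that it can switch on these markers under your conditions.

So yes, take it forward, without adding replating or medium comparisons. Go on to the usual confirmation in a second line, with acetylated LDL uptake, tube formation and ICAM1 induction by TNF-α.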